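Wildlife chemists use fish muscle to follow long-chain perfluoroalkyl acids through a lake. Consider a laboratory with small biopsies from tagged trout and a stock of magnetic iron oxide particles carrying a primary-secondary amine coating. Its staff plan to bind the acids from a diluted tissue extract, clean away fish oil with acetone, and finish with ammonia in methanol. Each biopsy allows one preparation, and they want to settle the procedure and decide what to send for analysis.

On this sorbent, the acetone step should be regarded as the elution. The plan would suit a weak anion-exchange cartridge, which retains the acids until base neutralises its surface. Retention on the particles seems to be partly hydrophobic, and acetone alone can release most of the load. The ammonia fraction would probably contain only what was left, making the trout appear less contaminated than they are.

The following procedure was developed for milk and is only a starting point for fish.

1. Add labelled standards to 2 g of homogenate. Extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid and 1 g of sodium chloride.
2. Centrifuge, hold the supernatant at −20 °C for an hour, and filter. This is the stage at which to remove oil.
3. Dilute 1 mL twentyfold with water and set the pH to 6, where the coating is positively charged.
4. Vortex with 20 mg of particles for ten minutes and collect them with a magnet. Extra sorbent or time can reduce recovery.
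5. Sonicate for 30 seconds in 2 mL of acetone, and keep this liquid.
6. Remove the particles, evaporate almost to dryness under nitrogen, and take up in 200 µL of methanol. Send this extract in polypropylene without PTFE liners.

The evidence is narrow, and the contents of a subsequent ammonia fraction are inferred. Before using a biopsy, process blanks alongside spiked and unspiked market fish, at the sample mass actually available, and analyse every liquid. For this check, delay the labelled standards until after elution, since earlier addition would compensate for the losses being sought. Each fraction's absolute recovery is 100 × (amount found − unspiked amount) / amount added, adjusted for the aliquot. The finished procedure should give corrected recoveries of 70–120% with relative standard deviations under 20%. Short-chain acids and neutral precursors require separate testing.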